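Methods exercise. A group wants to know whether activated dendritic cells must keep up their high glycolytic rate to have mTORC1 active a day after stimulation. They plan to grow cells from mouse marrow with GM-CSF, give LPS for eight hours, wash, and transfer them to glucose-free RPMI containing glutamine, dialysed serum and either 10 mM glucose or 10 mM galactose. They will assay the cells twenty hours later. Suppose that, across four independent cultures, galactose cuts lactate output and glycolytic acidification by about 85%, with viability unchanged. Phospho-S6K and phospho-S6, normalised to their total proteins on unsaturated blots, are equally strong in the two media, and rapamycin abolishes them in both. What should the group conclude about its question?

The cells receive eight hours of LPS in ordinary medium and then twenty hours in glucose or galactose. Both arms therefore share the early glycolytic burst, and the comparison concerns maintenance, which is what the group asked about. Lactate output and acidification both fall by about 85%, so the manipulation worked, and dialysed serum makes hidden glucose an unlikely concern.

The remaining 15% deserves thought. Galactose still feeds glycolysis slowly, and the metabolite sensing that supports mTORC1 could be satisfied at low flux. Signalling might stay flat across a wide range and collapse only near zero. That would undermine a claim that glycolysis is entirely dispensable, but the question concerns the high rate, and that rate has been removed.

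A delayed response could also mislead if the assay came an hour after the switch. Twenty hours is long compared with the turnover of these phosphorylations, however, and stored glycogen is evidently not sustaining rapid glycolysis. In the other direction, the controls might exhaust their glucose during a long incubation, but their much higher acidification and strong phosphorylation argue against two equally starved cultures.

The readout itself looks sound. Unsaturated blots normalised to total protein make a detection ceiling unlikely. S6 can receive input from other kinases, but S6K agrees with it, and rapamycin abolishes both signals in both media. Unchanged viability argues against selection of a resistant minority, and four independent cultures make a large missed effect unlikely, although a small one remains possible. Oxidation of glutamine might be helping to supply ATP, but such compensation would still mean that rapid glycolysis is unnecessary here.

The group should conclude that these GM-CSF-derived cells, once activated, do not need to maintain their high glycolytic rate to have mTORC1 active 28 hours after LPS was first added, as judged by S6K and S6 phosphorylation. I am confident of that reading without further experiments. The wording should stay with the high rate in this medium, because neither complete sugar withdrawal nor the first eight hours was tested.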